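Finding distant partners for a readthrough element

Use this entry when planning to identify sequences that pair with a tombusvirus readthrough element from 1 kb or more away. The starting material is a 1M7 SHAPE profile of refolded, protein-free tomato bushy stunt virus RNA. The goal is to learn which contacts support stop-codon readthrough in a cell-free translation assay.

1. Fold with SHAPE restraints (slope 2.6, intercept −0.8 kcal/mol) and unlimited pairing distance. This finds functional helices that sequence-only folding misses.

2. Repeat with the restraints off and nothing else changed. Restrained folding of this RNA omits some functional distant pairings, partly because they are mostly unformed after refolding. Browsing suboptimals or nudging parameters does not restore them.

3. Merge the long-range helices from both optimal structures. The second run costs little, though it fills only part of the gap and its false-lead rate is unknown.

4. Retain candidates with reactive strands or other modeled partners, because functional pairings can show either feature.

5. Check the list for known or covarying pairings. If one is absent, first try unforcing the ends and using a pseudoknot-aware or complementarity search, as restrictions shared by both runs may exclude it.

6. Mutate each strand, then restore pairing with the double mutant, because reactivity cannot identify a partner. Repeat marginal cases under competition, which can expose small defects. Accept the partners for which readthrough falls on disruption and returns on compensation.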